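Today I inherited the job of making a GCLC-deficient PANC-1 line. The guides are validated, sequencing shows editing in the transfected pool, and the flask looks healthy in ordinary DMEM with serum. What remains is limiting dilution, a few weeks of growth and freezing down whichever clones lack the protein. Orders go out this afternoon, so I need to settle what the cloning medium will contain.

I will clone and maintain them in fresh 3 mM plain reduced glutathione with 100 µM β-mercaptoethanol. My healthy flask proves little, since unedited neighbours partly support knockouts. Vitamin E is tempting, but it blocks ferroptosis, and these cells mostly undergo apoptosis. Glutathione ethyl ester may leave their pool empty. Nor can I drop the mercaptoethanol: glutathione by itself looks adequate for a few days, then gives hardly any colonies. Other labs report mixed outcomes, so I will verify the recipe on my first confirmed clone with a 17-day colony assay.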